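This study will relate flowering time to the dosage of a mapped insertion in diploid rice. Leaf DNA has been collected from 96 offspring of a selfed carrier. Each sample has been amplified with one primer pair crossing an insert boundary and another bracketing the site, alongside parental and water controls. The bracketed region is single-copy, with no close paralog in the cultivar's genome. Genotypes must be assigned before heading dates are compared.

A bracketing band demonstrates an intact allele provided that no other locus can produce it. In polyploid or duplicated regions, a close copy may amplify once both target alleles are disrupted, disguising homozygotes. This region has no such copy, so we will use conventional scoring without sequencing individual products. Samples showing both bands will be classed as hemizygous, those with only the boundary band as homozygous, and those with only the bracketing band as noncarriers. Samples with neither will be repeated. Heading dates will then be compared across the three classes.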